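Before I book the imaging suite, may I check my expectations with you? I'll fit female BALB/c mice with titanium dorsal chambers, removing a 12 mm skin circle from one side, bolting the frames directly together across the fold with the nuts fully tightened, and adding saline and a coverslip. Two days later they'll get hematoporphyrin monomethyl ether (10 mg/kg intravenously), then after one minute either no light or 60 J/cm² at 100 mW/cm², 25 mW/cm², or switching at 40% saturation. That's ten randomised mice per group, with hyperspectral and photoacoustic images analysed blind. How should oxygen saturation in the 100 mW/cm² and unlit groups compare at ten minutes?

I'm picturing myself as the skin left in that window. All my blood arrives and leaves through vessels passing between the titanium frames. Normally spacers hold those frames roughly half a millimetre apart, but here they are bolted directly together and fully tightened. My veins collapse first, since a few tens of mmHg will close them, and tightened nuts can easily exceed arterial pressure too. Within minutes I am using up my trapped oxygen. Over hours I swell and my stagnant vessels clot. By day two I am probably severely ischaemic and partly necrotic.

Could I just be suffering ordinary surgical irritation? Careful skin removal leaves me inflamed but perfused, and that largely settles in two or three days. Compression continues throughout the wait. I would escape only if the frames had a built-in gap.

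Now the photosensitiser is injected. One minute later it should be filling my vessels, but little reaches me. At 100 mW/cm², the light delivers 60 J/cm² in exactly ten minutes. If I were healthy, photochemical oxygen consumption and vascular shutdown would probably pull my saturation well below that of a steady unlit control. With little drug or oxygen, I make little singlet oxygen and have little saturation left to lose. My trapped haemoglobin still shows up in both imaging systems, so visible vessels won't prove that I have flow. I may also be below the 40% switching threshold before illumination starts.

As described, I expect both groups to have similarly low saturation at ten minutes, with little change from baseline. Before booking, I would fit spacers, tighten only enough to secure the fold, and check a few mice on day two for flowing arterioles and venules and stable saturation comfortably above 40%. With that fixed, I would expect the 100 mW/cm² group to fall clearly below the unlit group.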